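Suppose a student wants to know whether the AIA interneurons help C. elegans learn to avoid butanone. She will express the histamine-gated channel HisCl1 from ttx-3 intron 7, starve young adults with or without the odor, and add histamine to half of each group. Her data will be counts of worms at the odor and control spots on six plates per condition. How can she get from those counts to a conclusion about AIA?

Each plate gives a chemotaxis index, CI = (odor count − control count)/total. Learning is L = CI(mock) − CI(trained), and histamine's effect is D = L(no histamine) − L(histamine).

D depends on which cells carry the channel and how fully it silences them. A value near zero therefore says only that this particular manipulation was tolerated. Indeed, ttx-3 intron 7 lines learn on histamine, while a gcy-28d line, covering AIA and several other neurons, loses nearly all learning.

She should thus begin with that broad line, requiring normal learning without histamine and normal attraction after histamine alone. Its large D belongs to the whole set of expressing cells, so isolating AIA's contribution takes a subtraction. Sense and antisense HisCl1 plasmids, driven by long ins-1 and injected at equal concentrations, knock the channel down in AIA. Since the RNA can spread, she should target coexpressed GFP likewise and see which cells dim.

The informative quantity is R = D(broad) − D(broad with knockdown). This knockdown restores learning, making R positive. She should base her conclusion about AIA on that recovery.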